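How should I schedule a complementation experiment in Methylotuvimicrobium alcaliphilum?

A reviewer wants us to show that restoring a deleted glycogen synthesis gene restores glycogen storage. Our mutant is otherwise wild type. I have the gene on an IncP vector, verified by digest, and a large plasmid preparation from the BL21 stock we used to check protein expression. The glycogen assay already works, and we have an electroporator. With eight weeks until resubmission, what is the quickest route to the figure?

Most people would pulse the DNA they already have and then vary the voltage if the plates stayed empty. With your preparation, that could consume the whole revision period. BL21 is a B strain, so it has Dam methylation but lacks Dcm, and plasmid without Dcm methylation can fail entirely in M. alcaliphilum. The familiar trick of using unmethylated DNA from JM110 or INV110 carries the same risk.

1. Transform the construct into TOP10 or DH10B today and purify it again. Both are Dam⁺ Dcm⁺. Do the same for the empty vector that your figure needs, and for any tube of uncertain origin. This step matters most.

2. Include a known replicating vector from that same host and a no-DNA sample in your first electroporation. Colonies from the known vector alone point to trouble with your construct or its preparation.

3. Keep that DNA source while you test wash buffers, voltages and recovery periods. Begin with an overnight recovery in antibiotic-free medium, and try shorter and longer ones too.

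4. Judge conditions over about three runs. Efficiency is the colony count divided by the product of micrograms added and fraction plated. Check colonies by PCR before growing them for glycogen assays.

5. Ask around now for a strain cured of the native plasmid, or plan how you would cure your mutant. That plasmid may compete with IncP vectors, so if establishment remains poor, four or five weeks of conjugation may not rescue you. Curing helps conjugation greatly, but its value for electroporation is an inference. Use matching backgrounds for all strains in the figure.

The support for the methylation advice is limited. Other host differences could contribute, and the warning about BL21 follows from its genotype. You can check it with one extra cuvette by pulsing equal masses of your old and new preparations.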